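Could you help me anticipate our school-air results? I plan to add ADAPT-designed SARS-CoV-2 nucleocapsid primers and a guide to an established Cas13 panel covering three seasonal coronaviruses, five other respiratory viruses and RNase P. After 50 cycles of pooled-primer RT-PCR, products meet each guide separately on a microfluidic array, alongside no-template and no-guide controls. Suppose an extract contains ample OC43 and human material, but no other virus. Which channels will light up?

Let's follow the extract through. In the pooled RT-PCR, the OC43 and RNase P primers find their templates and make abundant product. We then offer that mixture to each guide separately.

Could the new nucleocapsid channel respond to OC43? Both viruses are betacoronaviruses, and 50 cycles gives weak mispriming a chance. But for a false signal, we need a transcribable product that also carries a close match to the roughly 28-base guide. OC43 and SARS-CoV-2 are substantially divergent in nucleotide sequence, and ADAPT designs for discrimination against related viruses. Passing both the primer and guide checks is therefore unlikely. The same reasoning covers HKU1, OC43's closer relative, whose assay is already established in this panel.

Could the added primers form dimers instead? They might, but dimers normally lack the guide's target, and any template-independent signal should also appear in our no-template control. They would have to consume reagents severely to hide ample OC43 or human template, which is unlikely from one added pair.

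So we expect OC43 and RNase P to light up. SARS-CoV-2, the other two seasonal coronaviruses and the five other viruses should stay at background, as should the no-template and no-guide controls.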